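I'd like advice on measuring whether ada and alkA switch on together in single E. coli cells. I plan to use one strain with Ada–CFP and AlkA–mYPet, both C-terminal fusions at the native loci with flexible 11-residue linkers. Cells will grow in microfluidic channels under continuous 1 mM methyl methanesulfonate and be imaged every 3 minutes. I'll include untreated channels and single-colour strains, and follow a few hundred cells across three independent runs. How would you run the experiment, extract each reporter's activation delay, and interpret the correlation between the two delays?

Your signal is mature fluorescent protein, so each delay includes induction, maturation and the time to climb above background. CFP competes with more autofluorescence than mYPet, so Ada could appear to rise later even if both genes start together. That offset should be roughly minutes to a few tens of minutes and fairly consistent, whereas Ada's scarcity before induction should spread activation over a generation or more. It limits claims about order much more than it limits the correlation.

I also considered whether the tag changes Ada's activity. To distort the relationship, it would need to substantially disable activation at one promoter relative to the other. A flexibly linked C-terminal fusion makes that unlikely, and a modest general slowing would delay both genes together. Your AlkA–mYPet single-colour strain has untagged Ada, so matching AlkA delay distributions will check this directly.

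Finally, shared changes in growth or focus could raise both signals without any induction. These should be small beside the many-fold adaptive response. With no induction you would see flat or gently drifting traces, and with independent switching you would see sharp rises whose timing correlates no better than in shuffled cell pairs.

I would go ahead, recording an hour of baseline, timing MMS arrival and imaging for several hours with freshly prepared MMS medium. Follow one mother cell per channel, subtract background and bleed-through, and use mean intensity per cell area. Define each delay as the first crossing, sustained for three frames, of a threshold set from untreated cells, and check it against the onset of the fitted rise. Keep cells that die or never activate as censored observations. Plot the paired delays and report their correlation, slope and differences for each run. I expect a strong positive correlation near the diagonal, perhaps with an offset, meaning that both genes follow the same stochastic onset of Ada activation.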